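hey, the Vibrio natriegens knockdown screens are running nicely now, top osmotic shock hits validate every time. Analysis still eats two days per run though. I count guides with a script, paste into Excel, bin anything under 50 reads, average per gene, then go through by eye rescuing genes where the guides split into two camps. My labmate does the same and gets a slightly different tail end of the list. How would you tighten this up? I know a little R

I'd replace the Excel stage with MAGeCK, run from one R script that you both use. Your top hits validate, so the screen is fine. The differing tails most likely come from the manual rescue, and MAGeCK's rank aggregation handles that consistently by rewarding genes with several strong guides even when others do nothing.

1. Keep your counting script and have it write one table of guide, gene, strand and raw counts per sample. Put conditions and replicates in a separate sample sheet.

2. Apply the 50-read cutoff to the mean of the control samples only. Filtering on shocked samples throws away your most depleted guides.

3. If your library targets both strands, keep them separate and score genes from the strong guides, which pair with the nontemplate strand. For essential genes with fewer than two of those left, score the template-strand guides and label the results as partial knockdowns. They repress mildly enough to persist and can still give a phenotype in dosage-sensitive genes, though a flat result is inconclusive. Plot the ribosomal ones as a group, since reduced translation can protect cells. That may not hold for osmotic shock, so confirm any enrichment by colony counts.

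4. Run mageck test on shocked versus matched untreated samples. If you have a few hundred non-targeting guides, supply them with --control-sgrna and use --norm-method control. Otherwise, median normalisation is fine. Add --paired when each replicate was split from one culture.

5. Agree on a hit rule once. A reasonable start is FDR below 0.05, an absolute log2 fold change above 1 and at least two supporting guides. Use --gene-lfc-method alphamedian so that inactive guides don't flatten the effect size.

6. Have R flag split genes and plot each guide's fold change against position, coloured by strand. Active versus inactive camps usually reflect strand or guide strength, while opposing effects suggest off-targets or noisy low counts. Show operon neighbours too, because knockdown also silences downstream genes.

7. Keep the script and settings in Git, fix the software versions, and record manual judgements in a notes column without changing the calls.

Try it first on two old runs, checking that your validated hits come back and that you and your labmate get identical output. Expect a day or two of setup, then minutes per run. Borderline genes will still shift between biological replicates, so treat those as a retest list.

If you'd rather stay entirely in R, edgeR with camera for gene-level tests works well, especially for batches or time courses.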